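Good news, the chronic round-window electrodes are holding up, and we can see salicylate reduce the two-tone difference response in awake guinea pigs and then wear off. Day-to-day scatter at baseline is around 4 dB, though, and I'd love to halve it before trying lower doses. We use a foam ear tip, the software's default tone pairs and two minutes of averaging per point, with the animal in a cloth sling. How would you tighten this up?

My best bet is that refitting the foam tip changes the sound at the eardrum. Run a probe microphone through it, mark the insertion depth, and calibrate both tones in the ear every session.

To check, record five runs untouched and five with the tip reseated. Extra scatter after reseating implicates the fit, scatter in untouched runs suggests noise or movement, and tight results in both point to daily changes in the animal or electrode.

Then work through these:

- The default tones may sit near a response notch. Map a few ratios and levels, starting around f2/f1 = 1.2 and 60 to 75 dB SPL, and choose a strong, flat region.
- Movement can spoil an average, so habituate animals to the sling and reject short blocks containing chewing. Once you are 20 dB above the noise, longer averaging gains little.
- The f2-f1 response is sensitive to efferent activity and recent sound, so fix the settling time and stimulus order.
- Fluid around the electrode changes recording gain. Track a single-tone microphonic, but avoid normalising to it after dosing, since salicylate can change it too.

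If scatter stays above 2 dB, express each dose against three same-session baselines with the tip left in, and include vehicle days. Day-to-day shifts then largely drop out.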